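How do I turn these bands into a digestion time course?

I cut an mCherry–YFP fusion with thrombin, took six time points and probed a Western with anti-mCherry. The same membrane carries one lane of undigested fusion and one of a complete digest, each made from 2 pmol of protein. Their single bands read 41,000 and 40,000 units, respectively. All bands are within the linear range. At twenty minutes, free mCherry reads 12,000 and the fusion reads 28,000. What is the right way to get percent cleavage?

Best answer: Use the ordinary band ratio, which gives 30% at twenty minutes.

That calculation goes wrong when free mCherry gives less signal per molecule than the fusion, perhaps because it transfers or stays on the membrane poorly. An anti-mCherry blot can then understate cleavage severalfold while still looking clean and linear.

Your two 2 pmol lanes show that this is not happening. Equal amounts of product and precursor gave practically equal signals on the very membrane you are measuring. Their relative response is 40,000/41,000, or about 0.98, which is indistinguishable from 1 at the precision of a Western. You can proceed as usual.

1. Draw a box around the fusion band and another around the free mCherry band at each time point. Include each whole band, and use consistent boxes across lanes.

2. Subtract local background from each box. Call the product signal P and the uncleaved signal U.

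3. Calculate f = P/(P + U) within each lane. Assuming your quoted values are already background-subtracted, twenty minutes gives 12,000/(12,000 + 28,000) = 0.30. Both bands come from one lane, so modest loading differences cancel.

4. Multiply by 100 and plot against digestion time. Use independent digests if you want error bars.

5. State in the legend that cleavage was calculated as the product's share of the anti-mCherry signal, and that equimolar digested and undigested protein gave matching signals.

There is no need to correct these numbers or add another assay. Applying the measured response would move your twenty-minute value by only about half a percentage point. Keep those two lanes on future gels, particularly if you change the antibody, membrane or transfer conditions.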